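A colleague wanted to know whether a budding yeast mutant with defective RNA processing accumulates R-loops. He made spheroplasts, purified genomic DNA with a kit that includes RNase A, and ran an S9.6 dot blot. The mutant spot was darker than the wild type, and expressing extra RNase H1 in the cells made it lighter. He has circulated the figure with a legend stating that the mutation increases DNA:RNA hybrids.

S9.6 binds double-stranded RNA only about five to six times more weakly than hybrids, so plentiful folded RNA can darken a spot unaided. RNase A favors single strands and may have left such material in his preparations. The lighter spot with RNase H1 does not settle matters, because changing R-loop levels in living cells may also change their structured RNA.

For now, his legend should say "S9.6-reactive material." To claim more, he needs two 300 ng aliquots from every yeast preparation, both in RNase III buffer with 2 units of RNase III, and one also containing RNase H. He should incubate them for three hours at 37°C, clean them up by phenol/chloroform and ethanol precipitation, and blot equal amounts side by side.

Each strain's hybrid estimate is its RNase III spot minus its own two-enzyme spot. The latter should almost vanish, and needs further digestion if it does not.

This interference is known in yeast hybrid mapping, but its size in his samples is unknown. A mock digest would reveal it. His mutant may well still show excess hybrids afterward.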